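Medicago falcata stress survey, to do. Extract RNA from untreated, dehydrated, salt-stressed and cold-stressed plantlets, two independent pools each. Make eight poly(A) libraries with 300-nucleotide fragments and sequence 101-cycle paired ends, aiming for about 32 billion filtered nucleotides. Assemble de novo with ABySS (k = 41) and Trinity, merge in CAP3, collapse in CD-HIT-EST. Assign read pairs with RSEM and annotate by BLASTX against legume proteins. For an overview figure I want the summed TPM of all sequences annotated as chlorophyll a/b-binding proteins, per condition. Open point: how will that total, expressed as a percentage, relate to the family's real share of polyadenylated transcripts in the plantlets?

I start from what TPM estimates: the number of molecules of a transcript per million represented in the reference, after correcting for length. Dividing the family's sum by 10,000 therefore gives the right kind of percentage.

Could assembly, merging and collapsing lose enough transcripts to distort it? About 32 billion nucleotides gives roughly 160 million pairs, or 20 million per library. What fails to assemble at that depth will mostly be rare transcripts, which may be numerous but contribute few molecules. Even losing 10% of all molecules from the denominator would only turn a true 10% into about 11%. Chlorophyll a/b-binding transcripts are abundant and readily recognised by BLASTX. Collapsing similar paralogues loses their individual identities, but their reads should mostly map to the retained relatives, and RSEM divides ambiguous pairs without counting them twice.

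I also wonder about fragmentation, since two non-overlapping pieces of one transcript can each receive its full TPM. A large distortion would require the dominant family members to be split much more, or much less, than other abundant transcripts. These messages are only about a kilobase long and deeply covered, and merging should help join them, so I expect a modest effect. I can check that the top contigs span complete coding sequences and that most read pairs map.

I expect the summed TPM divided by 10,000 to approximate the family's real share of polyadenylated transcripts in each condition, perhaps slightly high because of missing transcripts. That is adequate for the overview figure, labelled as estimated relative abundance.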